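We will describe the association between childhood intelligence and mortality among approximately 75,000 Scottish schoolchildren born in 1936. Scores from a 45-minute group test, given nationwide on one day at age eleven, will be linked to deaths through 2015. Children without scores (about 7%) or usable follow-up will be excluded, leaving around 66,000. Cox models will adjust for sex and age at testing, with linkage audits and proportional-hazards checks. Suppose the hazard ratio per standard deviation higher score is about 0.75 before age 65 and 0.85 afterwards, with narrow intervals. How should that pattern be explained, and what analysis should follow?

These estimates correspond to about 25% lower mortality hazard per standard deviation before 65 and 15% lower afterwards. Narrow intervals would make chance an unlikely explanation for the difference.

Could excluding children without scores produce this pattern? Absentees may have been sicker and lower-scoring, but they are only about 7% of the cohort, and much absence on a single day is incidental. Losing some low-scoring children destined to die early would most likely weaken the association slightly, especially at younger ages. It would not plausibly create either the association or its decline, so the reading stands.

A weakening ratio is expected with age. Earlier deaths include larger shares from injuries, alcohol and premature cardiovascular disease, which have steep social and behavioural gradients. Susceptible people also die first, leaving more similar survivors, and rising background mortality can shrink a ratio even while the absolute gap grows.

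We will therefore report separate hazard ratios for the two age bands, test the score-by-age interaction, and model it smoothly with attained age as the timescale. Cause-specific models will show how much reflects the changing mix of deaths, and absolute risks will accompany the ratios. The result will be described as an inverse association between childhood intelligence and mortality that persists to about age 79 and is proportionally strongest for premature death.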